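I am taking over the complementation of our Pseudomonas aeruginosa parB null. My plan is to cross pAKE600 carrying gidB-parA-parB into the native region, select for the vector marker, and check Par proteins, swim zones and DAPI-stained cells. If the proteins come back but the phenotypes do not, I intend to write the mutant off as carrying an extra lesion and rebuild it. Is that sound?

I could be throwing away a good mutant. My selection leaves an integrant, and these can show normal Par bands while still swimming and segregating badly. That is only one unquantified observation, with no known mechanism, but completing the exchange does restore both traits.

Since pAKE600 carries sacB, I can select excision on sucrose and verify the wild-type locus by PCR and sequencing. Then I'll repeat both assays on wild type, null, integrant and revertant, grown alike. I'll suspect an extra lesion only if that revertant still fails.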